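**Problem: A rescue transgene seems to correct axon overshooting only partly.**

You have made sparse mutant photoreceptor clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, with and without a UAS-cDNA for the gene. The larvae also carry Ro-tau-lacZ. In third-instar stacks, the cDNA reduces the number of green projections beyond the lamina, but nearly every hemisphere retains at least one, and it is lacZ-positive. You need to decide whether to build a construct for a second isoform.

**Action:** Identify Bolwig's nerve in every stack and take it out of the counts before ordering a new construct. This is the larval optic nerve, and with GMR-Gal4 you should expect it to be green in spite of Tub-Gal80. Look for a bundle that comes from the direction of the mouth hooks, passes over the eye-antennal disc with no cell bodies in it, and continues through the stalk to the larval optic neuropil.

**Reason:** The nerve normally runs beyond the lamina and also expresses Ro-tau-lacZ. Scoring by depth and double labeling therefore records one overshoot per hemisphere even when rescue is complete.

**Remaining steps:**

1. Dissect siblings of the full MARCM genotype that had no heat shock. They should display the single bundle without labeled retinal growth cones. Larvae lacking GFP cannot show you this. Support for the pattern is limited and qualitative, so verify it with your own Gal80 insertion.
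2. Investigate any stack with no visible nerve. It may have been severed, it may lie below the imaged volume, or the animal may lack the driver or reporter.
3. Rescore, accepting only axons continuous with a GFP-positive cell body in the disc. Reimage if any part of the disc, stalk or lobe was cropped.
4. Classify the accepted axons. Use nuclear Senseless to recognize R8, which belongs in the medulla, and Ro-tau-lacZ to recognize R2-R5.
5. Check that samples without green disc cells now give a count of zero. Do not discard them as Gal80 failures. An animal missing Gal80 would have labeling across its whole photoreceptor field.
6. Calculate the fraction of traced R2-R5 axons that overshoot in mutant, rescued and wild-type clones under the same rules. The wild-type value need not be zero, because a few R2-R5 axons close to the nerve normally enter the medulla.

**Decision:** If rescued clones now match wild type, these data give no reason to build the second construct. If a clear excess remains, another isoform is one explanation worth testing.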